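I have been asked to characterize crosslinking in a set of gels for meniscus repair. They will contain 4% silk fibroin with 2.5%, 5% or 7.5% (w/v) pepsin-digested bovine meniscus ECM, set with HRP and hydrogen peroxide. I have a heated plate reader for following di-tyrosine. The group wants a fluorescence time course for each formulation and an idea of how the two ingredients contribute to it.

My first job is to get the ECM baseline right. Once HRP and peroxide are both in, this digest loses fluorescence for about ten minutes and then gains a little. More peroxide makes the loss larger. Subtracting the starting value could give me negative curves and bury the later rise. A peroxide-free blank would not help, since it never undergoes that reaction. The reagents might be oxidizing fluorescent groups in the ECM, or cloudiness, bubbles or absorbing products might be dimming the reading. I need ECM wells with both reagents whichever it is.

1. I will plate ECM alone at 2.5%, 5% and 7.5%, silk alone at 4%, and the three blends.
2. Every well gets 10 U/mL HRP and 0.01% H2O2 at 37 °C. I will read every 5 minutes for 180 minutes, exciting at 360 nm and collecting at 460 nm.
3. For each ECM-only curve, I will find the bottom, near ten minutes, and calculate E(t) = F(t) − F(bottom). I will list the drop, D = F(first) − F(bottom), separately.
4. I will subtract first readings from silk and blends to get S(t) and B(t).
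5. I will compare each B(t) with S(t) + E(t), using the matching ECM concentration, because I cannot assume that the ingredients add.

Moving the ECM zero lifts that sum by D. A blend that falls short by D or less could therefore just have a dip hidden under its strong silk signal. ECM-rich blends can also finish slightly above the sum. That is unexplained, and I will not call it evidence of silk–ECM bonds.

My methods paragraph should say that this zeroing has not been checked for accuracy against plain subtraction, omits crosslinking during the dip and leaves later losses uncorrected. I will give the group each blend plotted beside its sum, with D printed on the panel.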